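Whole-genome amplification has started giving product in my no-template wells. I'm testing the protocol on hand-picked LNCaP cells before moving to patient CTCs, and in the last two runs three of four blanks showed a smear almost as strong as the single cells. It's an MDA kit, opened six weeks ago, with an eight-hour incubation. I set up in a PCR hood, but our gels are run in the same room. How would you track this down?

My best bet is carryover of earlier MDA product, since the problem is new and you open amplified DNA in that room. Next is a contaminated kit or buffer. MDA can also make primer-derived smears without template over eight hours, so a gel alone can't prove contamination.

First, dilute the blank products about 1:100 and run human Alu or multilocus qPCR, with LNCaP product as a positive control. If they're positive, STR typing helps: LNCaP alleles point to carryover or picking buffer, and other alleles to a handler or reagent. If they're negative, 16S PCR will help separate bacterial DNA from primer artifacts.

Then compare old and fresh reagents, each in your hood and in a room that has never seen amplified DNA, using clean pipettes and four blanks per condition. Test the final cell wash separately.

If the signal follows the room, clean with fresh 10% bleach, rinse, and replace opened consumables. If it follows the reagents, discard them and aliquot the new kit for single use. For primer artifacts, try the shortest incubation the kit supports, and accept a residual smear if blanks are human-negative and cells amplify well.

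Either way, move the gels out and always set up before handling products. Hold the patient CTCs until two consecutive runs have human-negative blanks.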